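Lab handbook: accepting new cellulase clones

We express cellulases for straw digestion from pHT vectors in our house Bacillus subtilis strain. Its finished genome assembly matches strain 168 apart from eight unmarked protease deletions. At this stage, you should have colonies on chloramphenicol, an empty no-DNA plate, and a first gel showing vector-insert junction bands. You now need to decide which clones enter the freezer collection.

A hasty call from that first gel could mistake leftover transformation DNA for a positive clone. Restreaking and routine PCR deal with this.

More is needed in WB800 and WB800N, where a chromosomal pBR322 derivative supplies backbone bands and lets pHT vectors confer resistance by recombination. Our strain also lacks eight proteases, but its genome contains no vector remnants. The standard procedure therefore applies.

1. Restreak four candidates on chloramphenicol, because this purifies each clone and dilutes away residual DNA.
2. Repeat the junction PCR on isolated colonies, so that the band reflects DNA inside the cells.
3. Include purified plasmid, untransformed host, and water. The first shows that the reaction works, while the others reveal nonspecific products or contamination.
4. Accept resistant clones with the correct band when the controls behave as expected. Plasmid recovery is unnecessary, because the chromosome has no resident backbone to recombine with.
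5. Freeze two accepted clones before induction, since prolonged expression can favor poor producers.
6. Assay cellulase beside an empty-vector culture to account for the host's own activity.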